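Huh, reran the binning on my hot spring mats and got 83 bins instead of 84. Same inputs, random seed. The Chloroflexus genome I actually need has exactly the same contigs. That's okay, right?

Yes, that's fine. Many binners have random steps, so with a random seed a borderline bin can split, merge or slip below the size cutoff between runs. Getting 83 instead of 84 is ordinary variation, and identical contigs in your Chloroflexus bin show that it was stable across both runs. Any results you've already calculated from those contigs still hold.

There's no need to track down the missing bin. Just do the following before you write up:

1. Pick one run and use it throughout. Bin numbers can change between runs, so identify your Chloroflexus by its contigs and save its FASTA under a permanent name.

2. Record the binner version, settings and seed, if the log shows it. Set a fixed seed for future runs (a nonzero one in MetaBAT 2, where zero means random).

3. Run CheckM2 on the bin if you haven't already, since repeatability doesn't measure completeness or purity. Over 90% complete with under 5% contamination is the usual target.

If you meant that both runs used the same fixed seed, small differences can still come from multithreading, and the conclusion is the same. Carry on with your Chloroflexus analysis.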